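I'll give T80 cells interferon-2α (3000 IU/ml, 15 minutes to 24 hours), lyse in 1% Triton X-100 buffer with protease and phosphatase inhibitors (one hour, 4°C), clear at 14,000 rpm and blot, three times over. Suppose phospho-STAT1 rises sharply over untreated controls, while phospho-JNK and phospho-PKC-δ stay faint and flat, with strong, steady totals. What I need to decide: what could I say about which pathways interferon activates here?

The sharp phospho-STAT1 rise shows that your interferon is active, the cells respond, and the lysis preserves at least that phosphorylation. At 3000 IU/ml, too little stimulus is an unlikely explanation for the flat bands.

One possibility is that activated JNK or PKC-δ moves into Triton-insoluble material and is discarded with the pellet. To hide a response, nearly all of the newly phosphorylated protein would have to go there. Both kinases are largely extractable in 1% Triton, and your strong, steady totals argue against bulk relocation. A small insoluble pool remains possible, but it is not the likeliest reading.

A pulse could also end before 15 minutes, although substantial JNK responses usually last long enough to show at 15 to 60 minutes. The more practical limit is what the antibodies report. Faint bands alone do not show that they could detect a rise, so an anisomycin lane for JNK and a stimulus suited to your PKC-δ site would strengthen the negatives. PKC-δ is also regulated by lipids and location, so one phosphosite is an incomplete measure of its activity.

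You could say that interferon activates JAK–STAT1 signalling in T80 cells, with no detectable increase in JNK or PKC-δ phosphorylation at the sites probed between 15 minutes and 24 hours. STAT1 is the clearly engaged pathway of the three. Whether it drives a particular downstream response, or whether basal JNK or PKC-δ activity contributes, would need inhibition or knockdown.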